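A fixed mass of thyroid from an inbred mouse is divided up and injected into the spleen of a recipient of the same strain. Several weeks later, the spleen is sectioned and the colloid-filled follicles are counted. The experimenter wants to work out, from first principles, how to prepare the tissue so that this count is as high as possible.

The final count arises from tissue that survives both the blade and the wait for blood. In the spleen that wait is only about two days, so designing solely around oxygen diffusion probably addresses the smaller loss.

To estimate the other loss, treat a fragment as a cube of side d, injured to depth t on every face. Its unharmed core has side d − 2t. Dividing core volume by total volume gives (1 − 2t/d)³. With an assumed t of 0.05 mm, about an eighth is spared at 0.2 mm, half at 0.5 mm, and nearly two thirds at 0.7 mm. This fits the tendency of very fine grafts to vanish.

The fraction keeps rising with d, so the practical limit comes from bleeding in the thin spleen. Cut to about 0.7 mm and inject with a 20G needle, whose 0.6 mm bore passes the deformable pieces.

The model is untested, and not every lab sees the same pattern. Check it by varying width at constant mass and counting follicles at four weeks.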